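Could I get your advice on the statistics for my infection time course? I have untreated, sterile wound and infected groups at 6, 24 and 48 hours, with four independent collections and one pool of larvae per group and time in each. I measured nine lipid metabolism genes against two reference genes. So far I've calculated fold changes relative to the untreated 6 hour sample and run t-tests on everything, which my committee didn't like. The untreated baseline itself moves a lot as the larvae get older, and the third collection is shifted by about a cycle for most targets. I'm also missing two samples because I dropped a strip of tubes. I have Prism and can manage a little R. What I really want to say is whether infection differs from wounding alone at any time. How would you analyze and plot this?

Fit one model per gene to the delta Ct values, with collection as a block, and compare infected with wounded at each time. This handles both the moving baseline and the shifted collection.

- Calculate dCt as target Ct minus the mean of the two reference Cts, checking that the references are stable across age and treatment.
- In R, with all predictors as factors, run `fit <- lm(dCt ~ collection + treatment*time, data = d)`. Keep collection three and leave the two lost samples missing.
- Using the emmeans package, run `pairs(emmeans(fit, ~ treatment | time), adjust = "none", infer = TRUE)`. Keep wounded minus infected, which is the log2 fold change due to infection, reversing the sign if needed.
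- Apply Benjamini-Hochberg correction across those 27 comparisons with `p.adjust(p, "BH")`. These are planned comparisons, so you don't need a significant interaction first.

For a single "any time" test per gene, keep only wounded and infected samples, use `anova()` to compare that model with one containing just collection and time, and correct across nine genes.

In Prism, plot negative dCt against time, one panel per gene, showing individual pools and group means. Make the main figure infected versus wounded log2 fold changes with 95% confidence intervals, which also show how large an effect four collections could have missed.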